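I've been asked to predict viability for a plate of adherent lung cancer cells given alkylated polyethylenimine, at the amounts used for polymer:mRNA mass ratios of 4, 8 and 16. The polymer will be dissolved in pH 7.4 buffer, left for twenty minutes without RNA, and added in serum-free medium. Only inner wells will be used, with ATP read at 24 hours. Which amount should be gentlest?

Edge evaporation needn't worry me, since the outer wells aren't used.

I am about to rank toxicity by how much material goes in. That can fail when one ingredient both binds a cargo and keeps the resulting particles apart. A scant supply lets them clump, and the clumps probably sink and overdose the cells. With this polymer, a low ratio can be the most toxic and most strongly transfecting, despite full encapsulation and a high positive charge.

But that reversal needs complexes with too little polymer for their RNA, and these wells get no RNA. The ratios are only labels for three concentrations.

So I'll predict an ordinary dose response: the smallest amount should be gentlest, or all three will tie if they are harmless. I'll run the plate as written, normalise to buffer-treated wells, and plot viability against polymer concentration.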